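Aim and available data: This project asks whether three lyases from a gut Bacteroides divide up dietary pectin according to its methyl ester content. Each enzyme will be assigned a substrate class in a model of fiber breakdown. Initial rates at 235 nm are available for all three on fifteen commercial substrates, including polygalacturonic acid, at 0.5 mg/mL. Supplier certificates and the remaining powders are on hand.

Planned analysis: Raw rankings will not determine the assignments, because an enzyme that favors short chains can pass for a methylation specialist. Each powder will first be measured for number-average molecular weight (Mn, by size-exclusion chromatography), galacturonic acid (GalA), and degrees of methylation (DM) and acetylation (DA).

Size can outweigh DM for one lyase and be irrelevant to another, so each enzyme will be fitted separately, using z-scored predictors:

rate = b0 + b1·zDM + b2·zDM² + b3·zMn + b4·zGalA + b5·zDA

Replicates will be averaged to one value per pectin. We will check the DM–Mn correlation and repeat each fit with one pectin withheld at a time. Size effects will be reported as associations.

Because methylation often alters Km far more than Vmax, apparent roles may disappear or swap with concentration. We will therefore fit Michaelis–Menten curves over 0.01–2 mg/mL on three comparably long pectins near 0, 55 and 80% DM. An enzyme will receive a class only where its size-adjusted preference agrees with its kinetics, and the model will include that concentration dependence.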